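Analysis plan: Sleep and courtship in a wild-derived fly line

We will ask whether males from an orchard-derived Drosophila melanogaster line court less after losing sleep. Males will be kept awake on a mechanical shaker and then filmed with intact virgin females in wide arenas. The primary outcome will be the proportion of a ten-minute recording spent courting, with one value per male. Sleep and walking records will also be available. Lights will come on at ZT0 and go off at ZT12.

The usual analysis compares males shaken overnight with undisturbed males, but finding no difference would not show that sleep loss is harmless to courtship. In Canton-S males courting decapitated females in small chambers, ZT12-ZT0 shaking leaves courtship roughly intact, ZT16-ZT4 reduces it, and 16 hours severely impairs it. Because our line, females and arenas differ, we will select the schedule in a pilot.

1. We will randomly assign males to no shaking, ZT12-ZT0 or ZT8-ZT0. Shaking will be intermittent and total about 15 seconds per minute. All groups will be tested about 30 minutes after lights-on and scored blind.

2. We will estimate each schedule's difference from undisturbed males, with a confidence interval. If overnight shaking lowers courtship, we will keep it. If only 16 hours does, we will use 16 hours. If neither does, we will confirm sleep loss and rebound against the same hours on the previous day before interpreting the result.

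3. The main experiment will use fresh males and include the selected schedule, undisturbed controls and a group given the same total shaking in half the time. For ZT8-ZT0, that group will be shaken during ZT16-ZT0 at 30 seconds per minute. For ZT12-ZT0, it will be shaken during ZT18-ZT0 at that rate. The shared end time keeps the test hour and recovery interval equal.

4. We will analyze walking speed alongside courtship, since 16 hours of shaking also slows Canton-S males. Any claim about sleep loss alone will require a second, non-mechanical method, as a longer disturbance could add stress or fatigue.

5. We will compare the selected schedule with both controls. If those males court less than both, we will conclude that prolonged disturbance lowers courtship beyond what total shaking explains. If both shaken groups fall similarly, we will report the net effect of shaking without assigning it to sleep loss.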